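Dear colleague,

To make certain vaccines, people have bacteria attach a foreign sugar chain to a carrier protein. E. coli K-12 looks ideal because it builds no O-antigen chain of its own. Yet remnants of that pathway can leave most of the carrier bare, perhaps by drawing off precursors.

Biofilm researchers meet something similar when they delete a polysaccharide gene to stop Vibrio cultures clumping. A regulator with almost no effect on the polysaccharide's promoter can then appear to repress it, even when both compared strains share the deletion. The reason is unknown, but in each case a background chosen for convenience has shaped the answer.

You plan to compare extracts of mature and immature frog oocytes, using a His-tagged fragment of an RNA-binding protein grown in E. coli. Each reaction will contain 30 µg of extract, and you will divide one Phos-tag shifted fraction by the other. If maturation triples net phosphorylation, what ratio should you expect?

You too are relying on a stock to stay out of the measurement, and whatever it contributes will be booked to your treatment. Your host, like K-12, has resident enzymes. And as with Vibrio, sharing a background doesn't guarantee that it cancels. Imagine that 0.30 of the fragment starts shifted, and your extracts add 0.10 and 0.30. You would read 0.60 over 0.40, and report a threefold response as 1.5-fold.

Expect three, then, only from a clean start. Substrates with no kinase domain can come out of E. coli phosphorylated, probably by the host. Evidence is sparse, so test yours for a phosphatase-sensitive slow band. If it has one, incubate the batch with alkaline phosphatase in 50 mM Tris-HCl, pH 8.5, with 1 mM MgCl₂, until the band stops declining. Repurify on Ni-NTA, and subtract the time-zero fraction from both endpoints before you divide.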